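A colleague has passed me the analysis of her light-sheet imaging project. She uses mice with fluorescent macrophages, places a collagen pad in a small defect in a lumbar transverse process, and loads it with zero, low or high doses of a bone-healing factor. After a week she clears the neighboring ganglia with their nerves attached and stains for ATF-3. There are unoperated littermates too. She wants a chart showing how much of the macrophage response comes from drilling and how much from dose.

My first thought was to fit counts against dose and label the zero-dose excess as drilling. But zero dose still means a pad full of buffer. Such an implant can bring macrophages into nearby neural tissue, so even a visible gap between pad and ganglion would not reassure me.

Could I use ATF-3 to estimate the drilling component? No, because surgery can switch it on to the same degree with or without collagen, while macrophages build up more with collagen present. No adjustment of these images replaces the missing animals.

So my main request is for mice with the same exposure and an empty defect, run alongside fresh implanted mice. Littermates and the opposite side only tell me the resting level.

The chart then gets three bars per outcome. Drilling is empty defect minus unoperated. The pad is zero dose minus empty defect. The factor is each dose minus zero dose. I will draw ATF-3 and macrophages in separate panels. A pad bar appearing only in the macrophage panel would mean that injury is not the whole story.

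I want harvests near days 1 and 3 as well as 7, since neuronal stress, inflammatory transcription and cell accumulation run on different schedules. I will count cells per volume in ganglion and nerve separately, checking against CD68-positive cells per area in sections. Homogenate mRNA could blur the difference. Before describing anything as harmful, I need pain timing and inflammatory gene expression, because these could be repair cells.

If she cannot add mice, I will label the shared rise "surgery plus buffered pad," flag the pad as a likely cause we cannot isolate, and report dose effects separately.

The basis for this is modest and comes from rats, so our pad bar is the real check. Saline pads would separate out the buffer, and any interaction claim would need factor without a pad.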